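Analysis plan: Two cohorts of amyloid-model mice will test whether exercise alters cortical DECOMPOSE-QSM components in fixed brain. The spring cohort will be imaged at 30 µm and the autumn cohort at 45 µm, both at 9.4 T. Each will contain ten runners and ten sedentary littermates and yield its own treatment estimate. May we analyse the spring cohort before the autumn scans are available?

Review: Two sampling scales appear here, and fitted quantities can move when small objects become less well resolved. In this tissue, larger voxels increase the paramagnetic mean and decrease the diamagnetic magnitude, probably because plaques and their fields are blurred. That can pass for added iron whenever one side of a comparison is scanned more coarsely.

Neither of your comparisons has that imbalance. Runners are judged against their own cohort's controls, so each estimate is made at matched resolution, which is the proper way to use these measurements. Nothing from autumn is needed to interpret spring. Analyse the first cohort when it is complete, and report the two estimates as planned.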